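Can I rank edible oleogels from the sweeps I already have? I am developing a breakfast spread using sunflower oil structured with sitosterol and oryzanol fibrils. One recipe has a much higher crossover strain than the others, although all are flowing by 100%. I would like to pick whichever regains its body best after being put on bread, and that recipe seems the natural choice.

The crossover tells you when a gel starts flowing, and cannot tell you whether it will heal. Even measuring recovery after 100% could mislead you. A fibrillar gel may bounce back from that, probably because its strands largely survive, and still lose around nine tenths of its modulus after several hundred percent. A knife goes well beyond 100%.

Try this on every recipe:

1. Measure undisturbed G′ at a strain that is linear for all, usually 0.01–0.1%.
2. Impose 100% for 10 minutes, then return to the small strain for 50 minutes. Do three or four cycles.
3. Reload and do the same at 700%. This run matters most for a spread.
4. Divide each recovered G′ by that loading's undisturbed value and multiply by 100. Quote the strain and times alongside it.

If G′ is still climbing, extend the rest for all recipes. Oily samples can slip or fracture, so examine the rim and repeat disappointing runs with roughened plates. There is no established threshold for your material, so add intermediate amplitudes to locate any drop.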